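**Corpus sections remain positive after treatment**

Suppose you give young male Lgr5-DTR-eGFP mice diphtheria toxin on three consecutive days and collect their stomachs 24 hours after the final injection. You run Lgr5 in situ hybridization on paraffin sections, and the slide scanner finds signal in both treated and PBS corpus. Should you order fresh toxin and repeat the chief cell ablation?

**Interpretation:** The ablation may well have worked. Remaining gland and isthmus cells express Lgr5, so a corpus that has lost its chief cells can still hybridize. Switching to qPCR will not settle the matter, since it can show no decrease on this schedule.

**Test:** Recut your blocks, perform antigen retrieval and stain overnight for gastric intrinsic factor (GIF), trying 1:400 first. With the slide labels hidden, count positive cells in glands sectioned along their full length. Each animal's depletion is 1 − (its GIF+ cells per gland ÷ the PBS mean). Examine a neighboring H&E section to confirm that the cells are physically absent.

Laboratories do not all see the same Lgr5 response, so compare your probe signal with both stains in at least three mice per group.

**Action:** If chief cells are still present, review the genotype, toxin, doses and collection time. If cells and signal both decline, keep the probe as supporting evidence. If the cells are gone while signal persists, accept the chief cell ablation and continue with your current toxin.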